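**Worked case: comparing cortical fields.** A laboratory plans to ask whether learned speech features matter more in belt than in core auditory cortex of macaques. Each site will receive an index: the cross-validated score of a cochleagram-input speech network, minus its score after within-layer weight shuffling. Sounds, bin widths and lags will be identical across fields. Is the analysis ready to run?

The index takes its zero from a deliberately disarranged model. If disarrangement does more than undo learning, that zero sits too low, and every value includes the extra damage.

Shuffling can discard acoustic information that an untrained network retains, probably because large trained weights saturate units. A site that merely follows the cochleagram could then appear to depend on learned features. Nor must the error cancel between fields, which may rely differently on the lost information.

The plan needs a different zero before it runs. Generate several default-initialized networks, without trained weights or normalization statistics, and preserve the fixed preprocessing. In each field, verify that their early layers predict about as well as the same lagged regression on the input cochleagram. Then define each site's index as the trained score minus the mean re-initialized score.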